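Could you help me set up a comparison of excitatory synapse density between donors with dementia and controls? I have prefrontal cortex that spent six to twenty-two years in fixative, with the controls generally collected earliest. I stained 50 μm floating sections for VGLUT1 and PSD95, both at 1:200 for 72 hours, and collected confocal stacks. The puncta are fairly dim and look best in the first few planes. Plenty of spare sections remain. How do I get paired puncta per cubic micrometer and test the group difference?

Most people would threshold both channels, pair neighboring puncta and divide by stack volume. With your images, that risks counting a thin labeled shell and dividing by a largely unlabeled volume. Because your controls were stored longer, uneven staining could also distort the disease comparison.

First restain your spares with successive batches of fresh primary, which often recovers these markers without retrieval or clearing. Set aside roughly eleven days for a pilot.

1. Take neighboring sections from both groups, including the twenty-two-year brain, and reserve some for omission of primary.
2. Give them 18–24 hours of ultraviolet light in phosphate-buffered saline so that autofluorescence hides fewer puncta. Your culture hood will do.
3. Treat with 0.3% Triton X-100 for 30 minutes, followed by two hours with 2% horse serum added.
4. Keep your primaries at 1:200 in that blocking mixture, shaking at 4 °C. Stop one set after 72 hours. Give the next a second 72 hours in freshly made primary, and give the last a third fresh round. Two is your likely requirement.
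5. Wash, then use secondaries for two hours at room temperature. Should you move to 100 μm, start with three primary and two secondary rounds and validate again.
6. Image everything at matched settings, subtract background and graph each channel by depth. A sagging middle suggests poor antibody access, whereas steadily fading signal suggests light loss.
7. Use the shortest schedule that gives distinct, evenly distributed puncta in both channels. Replace any antibody that still fails after three rounds.

The pilot matters because support for this approach is mostly qualitative, and it has no proven advantage over stronger antibody or an equally long continuous soak.

Then stain all donors alike, calculate paired puncta per sampled volume, and compare donor means with fixation time as a covariate.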